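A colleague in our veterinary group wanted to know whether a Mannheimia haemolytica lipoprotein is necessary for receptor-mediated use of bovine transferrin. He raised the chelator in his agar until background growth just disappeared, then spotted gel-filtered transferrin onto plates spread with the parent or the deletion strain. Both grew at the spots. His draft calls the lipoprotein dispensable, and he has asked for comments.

Run a known receptor-null strain through a chelator series, and find where it stops growing on transferrin while the parent still flourishes. Clearing the background does not establish this. Iron probably escapes even gel-filtered protein and may reach other transporters, hiding a real requirement. Whether that happens in this species needs checking, and the null will tell you.

Then retest the deletion at the lowest and highest qualifying doses, since the highest alone could exaggerate a minor role. The word "dispensable" is justified only if the deletion grows where the null cannot.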